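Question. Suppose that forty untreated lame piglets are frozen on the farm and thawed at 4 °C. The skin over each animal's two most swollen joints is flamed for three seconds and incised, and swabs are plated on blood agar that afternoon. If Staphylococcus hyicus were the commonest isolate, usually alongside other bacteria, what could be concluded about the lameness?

Model answer. The sample is reached through a surface that has its own bacteria and has been only briefly heated. Organisms sheltered in such a surface can probably survive, travel inward with the instruments, and be credited to the tissue beneath.

Here the likely shelters are hair and skin folds, and S. hyicus lives on pig skin as well as causing real arthritis. Its role would tend to be overstated, while other pathogens could be hidden in the mixtures. We could not conclude that it caused the lameness.

A better design disinfects the skin before flaming it. Remove dirt, apply 70% alcohol, let it evaporate, move the bottle and wipes away, and flame for 2–4 seconds. On limited evidence, this roughly halves mixed growth, but leaves plenty. Therefore swab a normal-looking opposite joint first in each piglet, and compare the organism's frequency in control and affected joints. Similar frequencies would say little for it, whereas a clear excess in affected joints, with moderate or profuse pure growth, would support a causal role.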